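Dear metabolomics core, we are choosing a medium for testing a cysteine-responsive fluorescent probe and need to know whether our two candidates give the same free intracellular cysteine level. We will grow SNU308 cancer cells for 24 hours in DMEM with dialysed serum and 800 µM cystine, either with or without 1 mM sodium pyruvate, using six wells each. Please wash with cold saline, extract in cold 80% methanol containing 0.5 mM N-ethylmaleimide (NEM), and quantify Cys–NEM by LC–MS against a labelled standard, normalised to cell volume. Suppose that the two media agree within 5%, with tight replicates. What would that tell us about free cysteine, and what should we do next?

The instrument reports how much Cys–NEM exists after extraction, whereas the probe comparison depends on how much cysteine was free in the living cell. Several steps between those quantities are well handled. The labelled standard corrects for ion suppression, and volume normalisation accommodates pyruvate changing cell size. Cold washing removes medium, and residual cystine does not itself react with NEM. Reagent exhaustion is unlikely at ordinary extraction volumes, since each millilitre supplies 500 nmol of NEM against perhaps tens of nanomoles of cellular thiol.

The weak point is the assumption that NEM captures only cysteine that was already free. Cysteine condenses reversibly with pyruvate, through a hemithioketal, to form a thiazolidine. NEM removes free thiol irreversibly, so it can pull such adducts apart during extraction and storage. The measured peak may therefore combine free cysteine with cysteine released afterwards. A standard added as labelled Cys–NEM would not expose this.

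That matters here because the adduct partner is the very ingredient being varied, and 800 µM cystine, about four times the usual DMEM level, favours a large cysteine load. Pyruvate could shift cysteine into the bound pool while leaving the sum nearly unchanged. Tight replicates would not help, because release could be perfectly reproducible.

Cold methanol may slow ring opening enough to make the contribution small, but neither that rate nor the adduct abundance is known. Simply omitting NEM would expose cysteine to oxidation, and matching probe fluorescence would be circular evidence. The useful measurement is how much adduct these cells contain and how much the protocol converts.

Agreement would show equal NEM-recoverable cysteine, leaving free cysteine unresolved. Adduct release is a credible risk of unknown size. Before treating the media as equivalent, measure the cysteine–pyruvate adduct in parallel, promptly analysed NEM-free extracts from both, and spike labelled adduct into the NEM extraction to measure its conversion. Accept equivalence only if the estimated release is too small to disturb your 5% agreement.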